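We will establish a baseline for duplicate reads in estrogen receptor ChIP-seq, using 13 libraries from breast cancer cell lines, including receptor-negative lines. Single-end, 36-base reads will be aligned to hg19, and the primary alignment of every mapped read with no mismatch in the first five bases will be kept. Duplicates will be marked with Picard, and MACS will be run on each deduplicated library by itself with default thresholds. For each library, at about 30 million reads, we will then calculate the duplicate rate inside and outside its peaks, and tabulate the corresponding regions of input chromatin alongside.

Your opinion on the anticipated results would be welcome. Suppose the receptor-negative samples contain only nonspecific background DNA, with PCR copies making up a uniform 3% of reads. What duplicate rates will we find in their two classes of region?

Picard marks single-end reads that share a start position and strand, so it counts coincidences as well as PCR copies. Your 30 million reads spread over roughly six billion strand-specific positions give about 0.005 reads per position, adding only about 0.3% duplicates in ordinary sequence.

The alignment step matters much more. Keeping every primary alignment retains ambiguous 36-base reads, and checking the first five bases does little to remove them. Satellites, ribosomal DNA and other repeats underrepresented in hg19 funnel reads from many real copies onto a few reference positions. Mitochondrial DNA and amplified segments in these cancer lines also give high coverage. As rough estimates, 100 times the average density produces 20% coincidental duplicates, and 1,000 times produces 80%. Collapsed repeats can reach those densities.

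MACS then selects such places. Deduplication leaves them densely covered with distinct starts, and without an input control, the local background correction will not reliably reject narrow pile-ups. Tabulating input afterwards does not change the calls. With no real receptor sites to dilute them, these artefacts should supply a large share of the reads in peaks. Chance clusters will also be called, but they contribute few reads each.

You should therefore expect about 3 to 4% outside peaks, perhaps somewhat more if some pile-ups go uncalled, and a much higher rate inside, probably tens of percent, despite uniform PCR copying. The exact figure will vary by line. Input should show high duplication at the same coordinates, identifying the excess as a mapping and copy-number effect. For a useful baseline, filter on mapping quality, exclude blacklisted regions and mitochondrial reads, and call peaks against matched input. Few peaks should then remain in the negative lines.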